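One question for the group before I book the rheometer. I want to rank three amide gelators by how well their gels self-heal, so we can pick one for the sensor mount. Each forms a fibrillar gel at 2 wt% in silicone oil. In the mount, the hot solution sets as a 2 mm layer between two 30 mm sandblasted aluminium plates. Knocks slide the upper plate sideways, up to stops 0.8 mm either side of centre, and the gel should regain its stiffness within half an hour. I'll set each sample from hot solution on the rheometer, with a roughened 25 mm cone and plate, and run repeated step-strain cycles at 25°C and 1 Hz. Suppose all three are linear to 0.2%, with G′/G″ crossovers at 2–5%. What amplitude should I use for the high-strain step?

My first instinct is 100%, a customary value safely beyond all three crossovers. But the ranking has to hold in the mount, where 0.8 mm of travel across a 2 mm layer gives 40% strain. Should I double that for travel from stop to stop? Assuming the gel sets with the plate centred, no, because rheometer amplitude is also measured from the centre, and 40% already covers the full 80% excursion.

Is that enough to break the gels? It is 200 times the linear limit and 8 to 20 times the crossover strains, so all three should yield. Would 100% then give the same ranking anyway? Only if further damage affected them similarly, and a crossover doesn't tell me that. It marks the onset of flow, while fibres and clusters can keep breaking at larger strains. A gel that readily remakes junctions may be slow to rebuild fibres at 25°C, so imposing 2.5 times the available travel risks rejecting the best material for damage it would never suffer.

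Matching strain leaves out speed. At 1 Hz, 40% gives a peak rate of about 2.5 per second, whereas a knock lasting an assumed 10 ms gives about 40 per second. Going to 100% only reaches about 6 per second, so it would sacrifice the right deformation without reproducing the impact.

The cone gives nearly uniform strain, as the sliding plates do, and setting from hot solution against rough surfaces mirrors the mount and limits slip. Its gap is narrower, which could affect fibre growth, but nothing given suggests that it does, and a different amplitude wouldn't correct it.

I would use 40% for the high-strain step, then rank the gels by the fraction of their original G′ regained after 30 minutes at 0.1% strain, over the repeated cycles. I'm confident that this is the right amplitude for choosing the mount material.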